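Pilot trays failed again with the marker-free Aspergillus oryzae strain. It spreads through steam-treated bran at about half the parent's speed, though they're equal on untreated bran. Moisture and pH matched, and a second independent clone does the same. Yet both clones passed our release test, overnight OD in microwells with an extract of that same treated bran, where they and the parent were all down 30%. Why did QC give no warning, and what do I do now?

Your QC most likely measures the wrong trait. Steaming bran can release inhibitors such as furfural, and a mutant can be furfural-sensitive on a solid surface yet match its parent in microwells. Overnight OD probably reports germination and early submerged growth, whereas colonising bran requires sustained hyphal extension. Two matching clones implicate the edit or a shared construction step.

The mismatch occurs in Neurospora but needs checking in your strain. I would consider three explanations, likeliest first:

1. Soluble inhibitors from steaming impair extension specifically. The shared 30% drop shows that the extract is active, but not that OD can distinguish your strains. Release on linear growth rate instead.
2. The extract misses or dilutes the responsible compounds. In that case, test on bran itself.
3. Steaming reduces the availability of a nutrient the clones need. If you recycled pyrG, confirm that it was restored and try adding uridine and uracil.

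Run the parent and both clones in triplicate on plain agar medium, extract agar at moderate and strong doses, and treated, washed treated and untreated bran. Match moisture and pH, incubate at tray temperature, and mark fronts daily for four days, scoring initial delay and extension rate separately. A gap on extract agar supports the first explanation, while a gap only on bran points to the others. Rescue by washing implicates extractable inhibitors.

Meanwhile, hold both clones and make spread through treated bran, relative to the parent, your release test. Milder steaming, washing or blending with untreated bran may rescue production. Otherwise, restore the edited locus to see whether you need a different edit or a fresh parent stock.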